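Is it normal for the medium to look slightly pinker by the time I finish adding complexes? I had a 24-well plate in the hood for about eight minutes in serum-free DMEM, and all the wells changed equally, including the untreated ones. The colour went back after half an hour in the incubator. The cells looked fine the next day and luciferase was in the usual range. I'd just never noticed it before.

Yes, that's normal. DMEM is buffered with bicarbonate, so it loses CO2 in room air, the pH rises a little and the phenol red turns pinker. Back in the incubator, it takes up CO2 again and the colour returns. The small volumes in a 24-well plate make this visible within minutes.

The equal change in untreated wells shows it wasn't your complexes, and with healthy cells and your usual luciferase signal, there's nothing to fix. If you ever have several plates to dose, just take them out one at a time so each spends a similar time in the hood.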